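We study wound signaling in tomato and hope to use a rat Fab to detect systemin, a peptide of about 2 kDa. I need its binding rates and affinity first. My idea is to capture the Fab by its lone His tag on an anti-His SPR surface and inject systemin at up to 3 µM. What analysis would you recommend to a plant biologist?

Some human Fabs captured this way give signals that fall mid-injection at high peptide concentrations, even after reference and blank subtraction. Assume your rat Fab could too. Standard global 1:1 fitting cannot describe that fall.

Inspect your most concentrated injections and discard association data from just before any decline onward. Fit the remaining rises to y = Beq × (1 − exp(−kobs × t)), where Beq is the plateau. Take kon as the slope of kobs against systemin concentration, fit the washout separately for koff, and report KD = koff/kon.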